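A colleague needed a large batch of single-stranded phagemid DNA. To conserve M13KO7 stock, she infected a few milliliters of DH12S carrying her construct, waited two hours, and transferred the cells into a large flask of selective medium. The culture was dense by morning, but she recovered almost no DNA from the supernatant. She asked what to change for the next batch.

Most people would first add more helper, but that achieves nothing once nearly every cell is infected. Output in this system depends on the number of cells originally infected, and expanding them afterward can erase it despite healthy growth. She should grow the entire volume to OD600 0.6, infect at an MOI of 3–5, and leave it undiluted. Infecting at 0.05–0.1 would give several-fold less. Since not every lab sees this behavior, she should split a small infected culture, dilute one half, and compare the overnight ssDNA on a gel.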